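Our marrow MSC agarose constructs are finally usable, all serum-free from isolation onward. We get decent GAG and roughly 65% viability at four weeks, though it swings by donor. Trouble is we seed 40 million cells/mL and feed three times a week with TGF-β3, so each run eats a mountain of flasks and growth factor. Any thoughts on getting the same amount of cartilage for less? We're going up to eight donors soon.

I'd try 20 million cells/mL first, since matrix made per cell often falls at high density as nutrients become limiting. Pilot these on a strong and a weak donor before committing all eight:

- Compare 20 million/mL as single cells and as clusters of 50 to 200, formed overnight in microwells. Your 65% viability may reflect poor attachment, so cell contact could keep more of them productive.
- Try 5% of your defined expansion medium throughout induction, since ITS medium alone can let serum-free marrow MSCs die in agarose. That's a starting dose for SPE-IV, so titrate other media and check viability.
- Compare continuous TGF-β3 at 10 ng/mL with the first two weeks only. That halves usage, though weaker donors may need longer.
- Scale medium to cell number, around 1 mL per million per feed, adding TGF-β3 from single-use aliquots containing carrier albumin.

Judge against your current protocol on total GAG and collagen per million cells seeded. If quality drops, keep 40 million/mL and cast in individual moulds to eliminate offcuts.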